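A hasty reader of a blood test would call every CD45-positive cell a white cell. Yet some circulating tumour cells carry CD45, probably acquired from white-cell vesicles. Discarding everything with that marker throws them away too, especially in advanced cancer.

Likewise, activating a fly's "brain" driver can raise sleep and then lower it, suggesting that the brain is compensating. The later fall probably comes from nerve cord neurons that the driver also labels. In both cases, a tag covers more than its name implies.

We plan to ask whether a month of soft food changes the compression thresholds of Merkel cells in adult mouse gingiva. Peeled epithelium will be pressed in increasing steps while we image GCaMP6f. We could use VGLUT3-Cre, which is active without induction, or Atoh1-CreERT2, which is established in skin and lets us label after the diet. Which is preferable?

The second option assumes that selectivity transfers between tissues. When it doesn't, bystanders are classified as the target.

| Case | Tag | Also included | Error |
|---|---|---|---|
| Blood | CD45 | Tumour cells | Wanted cells discarded |
| Fly | Driver | Cord neurons | Brain wrongly credited |
| Gingiva | Atoh1-CreERT2 | Other epithelial cells | Merkel cells wrongly credited |

Unlike the blood test, we keep what is tagged, so we must narrow our selection. Otherwise, a dietary effect on neighbours could look like Merkel adaptation.

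Choose VGLUT3-Cre. The little evidence available shows that Atoh1-CreERT2 can label mostly non-Merkel oral cells, and these also respond to compression. In each diet group, stain for GFP and keratin 8, and calculate the fraction of labelled cells that have both. Measure thresholds cell by cell, using only clusters, because even with VGLUT3-Cre about four in five scattered gingival cells lack keratin 8.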